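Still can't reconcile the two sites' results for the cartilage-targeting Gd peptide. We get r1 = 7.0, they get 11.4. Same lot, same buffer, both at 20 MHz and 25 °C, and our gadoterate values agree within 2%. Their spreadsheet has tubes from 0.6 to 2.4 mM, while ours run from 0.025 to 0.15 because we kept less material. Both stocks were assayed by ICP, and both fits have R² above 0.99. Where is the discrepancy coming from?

Most likely both numbers are right, and the peptide self-associates at their concentrations. Your ranges don't overlap, and aggregates tumble more slowly, raising r1 at 20 MHz. A gently curved plot can still give R² above 0.99, while the gadoterate agreement largely clears the instruments.

I'd work through it in this order:

1. Replot both datasets as (R1 minus measured buffer R1)/[Gd] against log concentration, and inspect the original intercepts. Association predicts higher values in their range, often with a fitted intercept below the buffer rate. Check that both spreadsheets use concentration per gadolinium. Replicate the blank, since a small error there creates a false trend in the dilute tubes.

2. Ask them to dilute their 2.4 mM sample to 1.2, 0.6, 0.3, 0.15, 0.075 and 0.025 mM in the same buffer. This is the decisive test and costs you no material. Measure immediately and the next day, since aggregates can dissociate slowly. If the values fall towards 7, the sites agree. DLS at the top concentration would provide supporting evidence.

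3. If they still get about 11 when dilute, run ICP on the liquid in your measured tubes. Cartilage-targeting peptides are often cationic and stick to glass and plastic, which hurts dilute samples most. You would need to be losing about 40%. If so, use low-binding plastic and fit against the measured concentrations.

4. If recovery is good, swap a tube and have one lab digest and assay both stocks together. Incomplete digestion or a calibration error could make their stock read low and inflate r1. Check the pH of their concentrated samples too, since residual TFA can overwhelm a weak buffer.

If association is confirmed, report r1 against concentration, with 11.4 as an apparent slope over 0.6 to 2.4 mM, and don't average the two results. Quote 7.0 mM⁻¹ s⁻¹ as the dilute value only if r1 is flat across your tubes, because the most concentrated ones can pull a slope upwards. Otherwise use the dilute plateau or, failing that, the lowest reliable value as a probable upper bound. Your range is the better starting point for dilute imaging conditions, although binding to cartilage may change r1 again.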